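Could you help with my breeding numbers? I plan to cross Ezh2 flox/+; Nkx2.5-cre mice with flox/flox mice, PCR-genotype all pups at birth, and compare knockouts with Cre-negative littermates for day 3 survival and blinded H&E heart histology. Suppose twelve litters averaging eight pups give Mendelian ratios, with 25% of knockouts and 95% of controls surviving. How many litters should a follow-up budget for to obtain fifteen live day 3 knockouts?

Every pup receives a floxed allele from the flox/flox parent. The other parent transmits its floxed allele half the time and, independently, Cre half the time, so a quarter of pups are knockouts. A litter of eight therefore averages two knockouts at birth and 0.5 alive on day 3.

Could the Cre driver itself be causing deaths? Your Cre-positive flox/+ littermates would reveal that, but it would not alter the budget. The follow-up uses the same cross, so any driver effect is already included in the 25% survival.

Fifteen survivors require 15 ÷ 0.5 = 30 litters on average, or about 240 pups, including 60 knockouts. That gives only slightly better than even odds of reaching the target, whereas 40 litters gives roughly a 90% chance if survival really is 25%. Since that rate comes from six survivors among 24 knockouts, update it as litters arrive.

Expect to need about 30 litters, budget for 40, and stop once you have fifteen.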